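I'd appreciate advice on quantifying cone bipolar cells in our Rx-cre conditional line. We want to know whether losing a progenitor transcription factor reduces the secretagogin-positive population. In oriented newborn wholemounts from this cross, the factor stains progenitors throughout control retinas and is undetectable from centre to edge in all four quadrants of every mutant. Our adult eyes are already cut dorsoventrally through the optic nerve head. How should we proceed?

Use the sections you have. Rx-cre calls for a different plane when deletion is complete nasally but mosaic elsewhere, because dorsoventral cuts then include unrecombined cells that mask part of the loss. Your newborn staining shows uniform loss of the protein before most bipolar cells are born, so a nasotemporal series would offer no better-deleted tissue.

Have someone conceal the genotypes, then select about three intact sections per animal near the nerve head. Image central and peripheral fields on both the dorsal and ventral sides, holding eccentricity and section thickness constant between groups. Count secretagogin-positive somata in the inner nuclear layer and express them per millimetre of retina.

Pool the fields into a single mean for each mouse and compare those means between genotypes, reporting the percentage difference with its uncertainty. Secretagogin labels several cone bipolar types, so use type-specific markers to confirm a reduction and to look for a selective one. If the population is only partly depleted, you can take that result at face value.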